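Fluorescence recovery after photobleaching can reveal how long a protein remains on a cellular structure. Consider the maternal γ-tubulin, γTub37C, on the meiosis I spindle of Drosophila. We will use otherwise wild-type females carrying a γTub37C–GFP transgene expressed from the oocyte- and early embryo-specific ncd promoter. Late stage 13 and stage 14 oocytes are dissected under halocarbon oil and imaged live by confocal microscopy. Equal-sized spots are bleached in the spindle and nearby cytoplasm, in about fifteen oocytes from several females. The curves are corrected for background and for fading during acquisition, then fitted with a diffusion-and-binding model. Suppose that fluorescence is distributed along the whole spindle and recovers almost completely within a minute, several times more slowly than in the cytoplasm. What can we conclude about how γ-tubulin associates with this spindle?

Let's start with what photobleaching analysis needs. It was worked out on thin, fairly stationary samples, and it assumes a structure at steady state, a large unbleached pool, and a tag that behaves like the native protein. An oocyte is thick and yolky, but its meiosis I spindle lies near the cortex, within confocal reach. By late stage 13 and stage 14 the spindle is assembled and at or approaching arrest, and halocarbon oil avoids the activation that hypotonic buffer can cause. Over one minute we have a steady structure in an enormous reservoir, with a cytoplasmic bleach to measure diffusion under similar optics.

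Could the borrowed promoter flood the oocyte with tagged protein? To mislead us, it would have to produce enough excess to swamp the normal sites or partners and make weak, abnormal binding dominate. But γTub37C is itself an abundant maternal product, and the ncd promoter drives another maternal spindle protein in the same cells, with no strong amplification system involved. A large excess is therefore unlikely. A modest one would mainly add free protein and change the bound fraction, which the model fits, while leaving the dissociation rate much the same. Nor should we take the spread along the spindle as an artifact, because this spindle has no centrosomes to concentrate γ-tubulin at its poles.

We should also ask whether the binding sites stay put. Spindle microtubules turn over on a similar timescale, so γ-tubulin could leave by unbinding or through loss of its microtubule. That limits how we interpret the fitted rate, but either route is real exchange.

We can conclude that γTub37C, as reported by the fusion, associates transiently throughout the spindle and exchanges with the cytoplasm within seconds to tens of seconds, with little stably anchored fraction. The slower recovery than in cytoplasm supports binding, and the fit gives an effective residence time. It does not identify the binding partner or show that the bound molecules are nucleating microtubules.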